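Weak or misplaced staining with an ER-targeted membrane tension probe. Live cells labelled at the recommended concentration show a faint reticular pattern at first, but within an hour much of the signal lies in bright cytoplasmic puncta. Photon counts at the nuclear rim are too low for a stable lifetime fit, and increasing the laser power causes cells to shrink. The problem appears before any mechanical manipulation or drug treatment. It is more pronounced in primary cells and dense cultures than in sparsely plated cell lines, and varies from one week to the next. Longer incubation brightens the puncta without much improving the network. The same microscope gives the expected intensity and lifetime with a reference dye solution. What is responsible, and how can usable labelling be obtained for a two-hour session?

The likeliest cause is accumulation of the probe in endosomes and lysosomes, with lipid droplets the main alternative. Both collect lipophilic dye over time, so longer incubation feeds the puncta. Serum binding and high cell numbers further reduce the dye available to the ER, while the shrinkage at higher laser power indicates phototoxicity.

To identify the puncta, stain sister dishes with far-red lysosome and droplet markers. Droplets are also often visible as refractile spheres in transmitted light. Lysosomal overlap calls for shorter labelling and earlier imaging. Droplets call for less confluent, freshly fed cultures, a consistent serum lot and no unnecessary lipid supplements. Specks on bare glass as well suggest aggregated dye, which needs a fresh, well-mixed dilution. Single-use aliquots in anhydrous DMSO and a fixed plating schedule should reduce the weekly variation.

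For ER Flipper-TR, start with cells at about 50 percent confluence. Rinse off the serum, dilute the probe to 1 µM in warm serum-free medium immediately before use, and label for 15 minutes at 37 °C. Rinse gently and image straight away in phenol-red-free medium without serum or albumin, which extract the dye. If the network is faint from the outset, try 2 µM before extending the incubation. If it fades without forming puncta, test leaving a low concentration in the bath.

The most dependable way to cover two hours is to stain three or four dishes in sequence and use each for about 30 to 40 minutes. Keep the power low, check for excitation near 488 nm and collection around 575 to 625 nm, and gain photons by summing frames and fitting the whole nuclear rim as one decay. Mask the puncta, because their different lifetime will bias the fit.

If the same cells must be followed throughout, take a few widely spaced measurements and run an untreated time course to measure drift. Primary cells that still sequester the probe quickly are better measured in separate, freshly labelled dishes at each time point.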